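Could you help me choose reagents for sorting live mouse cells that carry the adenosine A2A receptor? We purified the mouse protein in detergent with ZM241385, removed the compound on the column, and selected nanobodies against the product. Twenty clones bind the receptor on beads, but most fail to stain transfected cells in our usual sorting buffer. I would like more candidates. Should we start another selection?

Rescreen all twenty before you do. Some may recognize the outer face only when a drug occupies it, often the purification drug, despite your washout.

Split the cells among vehicle, ZM241385, an agonist, and two structurally different antagonists. Use the exact purification compound, since an analog may not support binding. Load for 30 minutes at 4°C, add nanobody to 250 nM, and maintain saturating ligand, typically 5 µM, through acquisition. Keep anything staining fivefold above ligand-matched, receptor-negative cells. A clone that needs a drug will also need it in your sorting buffer.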